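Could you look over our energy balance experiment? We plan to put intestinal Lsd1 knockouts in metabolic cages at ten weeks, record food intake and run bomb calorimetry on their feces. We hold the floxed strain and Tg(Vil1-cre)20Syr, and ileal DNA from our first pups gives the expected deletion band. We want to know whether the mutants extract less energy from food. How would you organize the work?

Change the Cre line before booking the cages. With Lsd1, expect yours to leave about a tenth to two-fifths of the epithelium intact. Calorimetry sums absorption along the entire gut, so normal patches could cover for mutant ones. Such mice look well, whereas complete loss brings slow weight gain and diarrhea. Your band shows only that some cells recombined.

1. Order Villin-Cre 1000, JAX 021504.
2. Mate it to fl/fl mice, then mate Cre-positive fl/+ progeny to fl/fl. Expect one quarter knockouts and one quarter Cre-negative fl/fl controls.
3. Take several early knockouts and immunostain Swiss rolls of duodenum, jejunum, ileum and colon for LSD1. The stroma must stain, or a blank epithelium means nothing.
4. For every segment of every animal, calculate escape as LSD1-positive crypts divided by crypts scored. No safe allowance is known, so scale up only at values near zero. Replace the driver if patches keep appearing.
5. Begin weighing by two weeks of age, since the lag develops as pups move to solid food.
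6. After calorimetry, count escape again. Add a lysozyme stain, because full knockouts lack Paneth cells and positive crypts suggest escape.

For a cross-check in adults, use Villin-CreERT2 and gavage 2 mg of tamoxifen daily for five days, controls included. Validate that driver separately, and wait at least four weeks for existing Paneth cells to disappear. Expect diarrhea less often, as adult deletion does not reproduce lifelong loss.

Compensation is an inference from one gene, strain differences may contribute, and findings vary among labs, so let your own staining and weights decide. Keep the old line for questions about the mutant cells themselves, where neighboring normal crypts make useful controls.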